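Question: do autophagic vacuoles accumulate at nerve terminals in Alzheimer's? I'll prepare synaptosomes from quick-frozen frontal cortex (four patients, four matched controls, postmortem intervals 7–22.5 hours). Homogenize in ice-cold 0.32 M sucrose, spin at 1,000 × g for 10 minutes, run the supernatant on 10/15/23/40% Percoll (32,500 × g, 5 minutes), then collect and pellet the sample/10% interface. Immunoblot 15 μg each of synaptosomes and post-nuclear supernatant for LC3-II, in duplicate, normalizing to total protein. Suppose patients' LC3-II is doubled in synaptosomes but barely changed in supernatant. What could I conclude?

The sample/10% interface is the wrong place to expect clean synaptosomes. Material that stays on top of 10% Percoll is largely myelin and light membranes, while synaptosomes mainly band at 10/15% and 15/23%. Freezing ruptures terminals and may shift some synaptic material upward, but that does not purify it.

This matters because endosomes and autophagic membranes released from cell bodies, glia and dystrophic neurites can also collect in the light fraction. Vacuole-filled neurites are characteristic of Alzheimer's, so the contamination could itself produce the doubling, and matched controls would not cancel it. The nearly unchanged supernatant does not help with localization, since any small pool would be diluted there.

I could conclude only that LC3-II is increased in a light membrane fraction. To test terminals, collect every interface, especially 15/23%, and blot for synaptophysin, PSD-95, myelin basic protein, EEA1 and GFAP. Then measure LC3-II in the fraction with demonstrated synaptic enrichment, and confirm its presynaptic location by electron microscopy or synaptophysin co-staining.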